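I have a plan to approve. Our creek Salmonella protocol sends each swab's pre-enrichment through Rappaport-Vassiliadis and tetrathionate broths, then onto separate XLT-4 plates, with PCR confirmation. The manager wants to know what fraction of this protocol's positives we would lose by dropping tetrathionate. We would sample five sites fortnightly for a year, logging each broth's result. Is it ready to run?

The double negatives give me pause, since tests with a common weakness can be wrong in unison. Both broths can miss creek Salmonella that grows when the pre-enrichment is plated directly, possibly because the cells are stressed. That misleads whenever their joint silence is read as absence, as in a prevalence estimate.

Here, though, the denominator is the swabs that our present protocol finds positive. A swab missed by both broths enters neither the top nor the bottom of the fraction. We may well have such swabs, but recovering them could not change the manager's number.

I will approve the plan as written. We will keep incubation conditions fixed, read plates at 24 and 48 hours, and divide the swabs confirmed only through tetrathionate by those confirmed through either broth, reporting that fraction with its confidence interval.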